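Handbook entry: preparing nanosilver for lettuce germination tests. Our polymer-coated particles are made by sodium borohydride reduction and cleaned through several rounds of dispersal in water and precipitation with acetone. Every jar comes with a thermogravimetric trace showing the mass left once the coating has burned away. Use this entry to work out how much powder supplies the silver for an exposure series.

People usually take the final plateau as silver, but it may include sodium borate formed from the reductant. Acetone can bring that salt down again in every wash.

1. Record the plateau as a maximum, because borate stays in the pan.
2. Dissolve weighed powder in nitric acid and measure silver by plasma emission spectroscopy, which distinguishes metal from salt.
3. Divide the silver required by the measured fraction, so that seeds get the full dose.
4. If the assay falls below the plateau, test for boron and sodium to identify the excess.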